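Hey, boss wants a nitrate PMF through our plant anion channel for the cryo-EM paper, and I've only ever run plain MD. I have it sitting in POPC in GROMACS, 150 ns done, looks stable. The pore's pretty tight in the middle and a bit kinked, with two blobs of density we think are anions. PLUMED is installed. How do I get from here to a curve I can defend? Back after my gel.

I'd use umbrella sampling of one nitrate along the pore axis. First check your nitrate parameters against published hydration data for your water model, and settle the protonation of pore residues, since either can shift the barrier substantially. Run HOLE on your trajectory to confirm that the pore stays passable, because a closed structure won't give a conduction barrier.

Define the coordinate as the z distance from the centre of the pore-lining C-alpha atoms. The GROMACS pull code handles this, and a modest kink is fine. Use a PLUMED path variable only if the pore runs strongly sideways. Add a flat-bottomed cylinder of roughly 8 to 10 Å radius, wide enough to contain the kink, so the ion has a defined bulk reference.

Space windows 1 Å apart at about 1000 kJ/mol/nm², extending 10 to 15 Å into bulk on both sides. At the constriction, use 0.5 Å and 2000 to 4000. Seed each by swapping nitrate with a nearby water and minimizing, since pulling drags side chains along. Start with 20 to 50 ns per window, discarding roughly the first 5, and budget 2 to 4 µs overall. A 2 ns pilot will expose overlap gaps cheaply.

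The two blobs could mean simultaneous occupancy, so before production, put nitrate in both and run three unbiased 100 ns simulations. If both stay, you probably need a profile with the second ion present, or a two-ion 2D PMF if they move together. For a single-ion curve, keep other anions out of the pore.

Plot side-chain torsions at the constriction for each window, including residues that contact nitrate only through their backbone. A rare flip can shift that backbone and erase a well despite good overlap. If a torsion flips only rarely, compute a separate PMF with each rotamer restrained, and label it accordingly. Their energy zeros are unrelated, so also profile the torsion with the sites empty, singly and doubly occupied to see which rotamer each state favours.

Combine windows with gmx wham and bootstrap the errors. To defend the curve, show overlapping histograms, and agreement within about 1 kcal/mol between the two bulk ends, the two halves of the data, and an independently seeded repeat. Wells at your densities support the assignment, though they don't prove the ion's identity. If the kink won't converge, add replica exchange between windows.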